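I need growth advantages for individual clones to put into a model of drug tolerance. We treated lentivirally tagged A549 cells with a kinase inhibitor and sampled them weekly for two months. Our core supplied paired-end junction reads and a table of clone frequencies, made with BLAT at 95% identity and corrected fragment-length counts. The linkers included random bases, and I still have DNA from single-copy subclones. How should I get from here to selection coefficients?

Rebuild the frequencies before fitting anything. Your best grower may be absent from that table, since a flank that disagrees with the reference makes a clone's reads fail the identity threshold en masse. Fragment lengths also saturate as a clone expands, despite correction, which can mimic slowing growth.

1. Extract the random linker bases as unique molecular identifiers (UMIs) before trimming.
2. Realign using BWA-MEM with no identity threshold. Demand high mapping quality, 60 or more aligned bases, and no mismatch in the three genomic bases adjoining the vector.
3. Report ambiguous placements separately and combine positions within about seven bases.
4. Calculate frequency p as a site's distinct UMIs over the sample's summed site counts.
5. Confirm that each subclone yields its one site, and that mixtures with polyclonal DNA, including 50% and 75%, read correctly. This matters because the evidence rests on one cell line.
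6. With settings frozen, regress ln[p/(1−p)] on time. For a single-copy clone, the slope estimates its advantage over the remaining population.

Cross-check small clones with fragment estimates, which can do as well at 1–10%.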